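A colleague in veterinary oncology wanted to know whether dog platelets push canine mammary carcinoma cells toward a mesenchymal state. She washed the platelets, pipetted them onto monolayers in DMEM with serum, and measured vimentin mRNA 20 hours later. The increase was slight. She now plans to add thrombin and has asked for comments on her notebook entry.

Her harvest time is sensible, but thrombin would bypass activation by the tumor cells themselves. She should first address the roughly 1.8 mM calcium in DMEM, which may trigger washed platelets too soon and weaken their effect.

I would hold the platelets at room temperature in PBS with 0.2% disodium citrate and 1% BSA. Just before adding them at 2 × 10⁷/mL, she should give each well enough EGTA to approximately match the calcium. For a final 250 µL, 5 µL of 100 mM stock supplies 2 mM.

That dose has limited support and may not suit dog platelets. Overshooting also matters, because the response can all but vanish above 3 mM. She should therefore cross 0, 1, 1.5, 2, 2.5 and 3.5 mM with buffer, platelets and TGF-β at 20 ng/mL as separate treatments. The right dose maximizes platelet-driven vimentin while the cells stay attached and both controls hold steady. Only then can she judge how responsive these cells are.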